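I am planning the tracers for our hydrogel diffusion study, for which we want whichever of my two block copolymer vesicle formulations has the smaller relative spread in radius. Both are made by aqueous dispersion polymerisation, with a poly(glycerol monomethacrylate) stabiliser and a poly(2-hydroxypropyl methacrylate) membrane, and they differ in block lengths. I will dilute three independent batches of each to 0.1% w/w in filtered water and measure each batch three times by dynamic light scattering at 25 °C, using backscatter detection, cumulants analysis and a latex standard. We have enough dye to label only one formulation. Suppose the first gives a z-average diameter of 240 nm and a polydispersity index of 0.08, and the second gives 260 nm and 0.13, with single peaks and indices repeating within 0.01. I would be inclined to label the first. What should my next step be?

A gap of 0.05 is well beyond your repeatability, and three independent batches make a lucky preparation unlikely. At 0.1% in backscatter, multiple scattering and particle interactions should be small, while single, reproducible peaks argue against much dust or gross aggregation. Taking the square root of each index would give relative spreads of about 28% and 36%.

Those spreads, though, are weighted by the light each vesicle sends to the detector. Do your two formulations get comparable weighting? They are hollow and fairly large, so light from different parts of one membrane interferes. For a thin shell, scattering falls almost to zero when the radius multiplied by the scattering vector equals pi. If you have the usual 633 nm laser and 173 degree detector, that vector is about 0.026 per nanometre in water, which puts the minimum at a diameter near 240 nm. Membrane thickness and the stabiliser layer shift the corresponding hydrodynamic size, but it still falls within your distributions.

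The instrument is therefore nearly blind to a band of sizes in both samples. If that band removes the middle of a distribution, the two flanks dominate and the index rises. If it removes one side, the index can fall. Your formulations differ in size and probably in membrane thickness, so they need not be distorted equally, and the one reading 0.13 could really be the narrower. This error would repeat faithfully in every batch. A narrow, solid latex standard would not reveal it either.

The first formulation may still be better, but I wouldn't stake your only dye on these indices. Would another angle rescue them? A low angle would avoid the minimum, but the largest vesicles and any aggregates would then dominate, while small particles would barely register. The index would still come from a slight curvature in an intensity-weighted decay, so you need a more direct measure of the radii.

Take the six unlabelled batches for small-angle X-ray scattering at about 1% w/w. For radii near 120 nm, the first minimum lies around 0.026 per nanometre, so the instrument must reach comfortably below that. A narrow population gives several distinct fringes, whereas a broad one washes them out. Fit a vesicle model with separate spreads for radius and membrane thickness, allowing for instrumental smearing, which also damps the fringes. Look at both formulations by electron microscopy too, since small spheres could scatter too weakly to disturb a good vesicle fit.

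Keep the dye until those results are in, and then label the formulation whose radius has the smaller standard deviation relative to its mean.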